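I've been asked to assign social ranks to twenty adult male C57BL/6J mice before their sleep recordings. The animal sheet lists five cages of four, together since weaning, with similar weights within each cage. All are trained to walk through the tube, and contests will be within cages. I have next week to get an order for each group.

Will tube contests alone be enough? They can fail with singly housed strangers, whose ranks tend to keep shifting unless the mice first meet in each other's home cages. These males have shared cages since weaning, though, so they already have relationships for the tube to reveal. I don't need staged encounters.

I'll run the ordinary daily round robins and rank by wins. Findings on rank stability differ between labs, so I'll confirm that each order holds for four successive round robins before passing it on.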